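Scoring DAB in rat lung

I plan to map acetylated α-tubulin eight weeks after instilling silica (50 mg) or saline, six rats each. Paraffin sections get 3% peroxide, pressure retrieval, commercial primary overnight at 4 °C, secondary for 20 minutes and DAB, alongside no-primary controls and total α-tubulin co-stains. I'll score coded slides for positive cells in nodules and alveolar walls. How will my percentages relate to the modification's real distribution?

Suppose our map turns out wrong despite clean controls, and let's trace why. No-primary slides cover residual peroxidase and secondary binding to rat IgG, while total tubulin shows whether nodules are preserved and accessible. Neither proves that the primary recognises acetylation. However, standard antibodies to acetylated lysine 40 are well characterised, and the mark survives formalin and heat retrieval. We also have a built-in check, since airway cilia should stain far more strongly than most cytoplasm. A false map from this step is unlikely.

The other step is calling a cell positive. Most cells contain some acetylated tubulin, and DAB turns that continuum into a threshold. Plump nodule cells are also easier to score than thin alveolar lining cells. That could create a modest difference between compartments, but it would affect total tubulin too, so we can recognise it. It would hardly explain acetyl staining disappearing where total tubulin stays strong.

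We should therefore expect the percentages to give a fair relative map of where the modification is abundant, with fixed development times and a fixed threshold. They count cells above detection, so they won't give the fraction of tubulin acetylated. We compare walls directly between groups and report nodules separately, since saline lungs lack them and their cell mix differs.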